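A product specification controls only some properties of a reagent. Results that depend on the others can change with the bottle.

In bacterial identification, the oxidase colour test can call Stenotrophomonas maltophilia positive with one manufacturer's product and negative with another's. Nobody knows why, but that single reading can make the software name the wrong species.

In binding assays, clotting factor X purified from plasma can carry traces of its active, protein-cutting form. These disturb measurements with some binding partners, possibly by cleaving them, so a property of the stock looks like a difference between partners. In both cases, something the reagent contributes is attributed to the subject under study.

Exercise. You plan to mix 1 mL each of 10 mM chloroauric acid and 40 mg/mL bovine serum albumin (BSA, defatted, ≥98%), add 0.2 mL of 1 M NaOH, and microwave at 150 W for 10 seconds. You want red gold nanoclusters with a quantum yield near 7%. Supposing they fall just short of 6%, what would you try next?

Solution. Every attempt with this recipe inherits whatever the supplier did to one ingredient, so adjusting the heating would leave that influence hidden. The BSA grade corresponds to the oxidase brand, and albumin's bound fatty acids to the companion of factor X. There is one difference that analogy could not reveal: this companion helps, probably by stiffening the clusters' surroundings or lowering their polarity. Defatting therefore costs some yield, for which you might blame the microwave.

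Try restoring fatty acid. Six palmitic acid molecules per defatted albumin raise the yield by about a quarter, whether added before or immediately after synthesis. For this batch, that means 62 µL of a 15 mg/mL ethanol stock. Compare it with an ethanol-only control of equal age. If you must use albumin as supplied, choose ≥98% BSA that has not been defatted, and expect a smaller gain.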